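A light pulse knocks an electron out of an excited molecule, and that electron reports the molecule's state. I've been reading that this method can miss a slow intermediate, possibly because the pulse lacks the energy to ionise it, making the whole sequence look too fast. What I take from it is that a weak signal may reflect form as much as amount.

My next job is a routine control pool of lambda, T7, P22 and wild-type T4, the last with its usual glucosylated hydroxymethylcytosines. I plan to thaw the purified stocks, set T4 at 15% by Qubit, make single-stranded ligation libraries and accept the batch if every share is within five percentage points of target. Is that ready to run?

I too am trusting one probe to see every form equally. My pulse is the dye, and my elusive state is modified DNA, though the physics is unrelated. Undercounting it would make me overfill the pool and reject a sound batch.

Qubit does appear to read T4 about three times too low, probably through dye interference. Heavy loss belongs to multiple displacement amplification, while ligation returns roughly two to three and a half times the nominal share. My 15% would become about 45/130, or 35%.

So it isn't ready. I'll confirm that the stocks are RNA-free, measure them both ways, and pool by absorbance, allowing for T4 then falling somewhat below target.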